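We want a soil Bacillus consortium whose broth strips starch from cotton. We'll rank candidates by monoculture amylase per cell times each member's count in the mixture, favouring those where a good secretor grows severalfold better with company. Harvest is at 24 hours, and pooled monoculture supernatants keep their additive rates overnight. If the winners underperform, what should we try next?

Proteases are the usual suspects, but the stability of your pooled supernatants argues against them. I'd look at your extrapolation from a small population to a larger one. When a product accumulates only to a limit, additional producers add less and less, so the largest extrapolations fail worst.

Your ranking selects exactly those cases. A strain already near its amylase plateau that grows fivefold better gets five times the credit for almost no extra enzyme. You might then discard its partners as inhibitors when the shortfall comes from per-cell scaling.

So measure activity against final density for every member alone, strong growers included, with starch and harvest time fixed. To reach the higher counts, add partners' spent medium at 1:40 to 1:10, ultrafiltered and checked for inactivity (30 kDa suits amylases above 50 kDa). Compare saturating and proportional fits, then rerank by summing the curves at coculture counts. Keep the plain monoculture sum alongside, since it may pick winners just as well.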